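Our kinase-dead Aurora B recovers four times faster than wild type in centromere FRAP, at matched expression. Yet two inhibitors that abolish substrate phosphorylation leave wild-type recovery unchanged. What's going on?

Most likely, the mutation disrupts something besides catalysis. Aurora B is held at centromeres through INCENP, survivin and borealin, and kinase-dead substitutions such as K106R can compromise the fold or incorporation into this complex. Inhibited wild type would stay assembled, so your results suggest that activity itself does not set the exchange rate.

I would consider these explanations, in this order:

- The mutant assembles poorly or loses out to endogenous kinase for INCENP. Even at matched expression, more of it would then be free, and diffusion would dominate recovery. Lower the expression and deplete endogenous Aurora B, using siRNA-resistant constructs.
- The mutant assembles, but adopts a conformation that is retained less well. ATP-site inhibitors need not mimic that state. Compare an independent inactive allele, such as D200N in the human protein. Normal recovery would point to a peculiarity of your original mutation.
- The cells are in different mitotic states. The mutant acts as a dominant negative for a day or more, whereas inhibition is usually brief. Compare everything in nocodazole plus MG132 to equalise attachments and prevent mitotic exit, ideally after a short induction.
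- Inhibition is incomplete where it matters. Substrates differ in sensitivity, so losing histone H3 Ser10 phosphorylation does not establish that sites within the complex are dephosphorylated. Check Aurora B Thr232 and the INCENP TSS motif, and increase the dose or time if needed.

The quickest test is to reanalyse your existing movies for centromere-to-cytoplasm ratio and fit fast and slow components. Weaker enrichment and a larger fast fraction with an unchanged slow rate suggest excess free protein, while a faster slow component suggests weaker retention. Then immunoprecipitate both constructs from mitotic cells and blot for INCENP and survivin.

If that leaves it unresolved, measure tagged INCENP by FRAP in each background to see whether the whole complex or just the kinase exchanges faster. For now, avoid attributing the fourfold difference to lost kinase activity.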